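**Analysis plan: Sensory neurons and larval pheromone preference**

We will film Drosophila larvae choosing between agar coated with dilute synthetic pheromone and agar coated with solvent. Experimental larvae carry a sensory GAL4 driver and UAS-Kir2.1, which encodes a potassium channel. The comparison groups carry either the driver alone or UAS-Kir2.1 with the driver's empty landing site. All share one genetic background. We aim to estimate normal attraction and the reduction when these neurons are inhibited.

**Choice of reference.** A control can understate normal behavior when it expresses inactive tetanus toxin, because that protein can itself produce a response between those of non-expressing and silenced animals. Such experiments need a separate baseline expressing neither toxin. Here, inhibition comes from Kir2.1, no larva carries a toxin construct, and neither control has a driven effector. The standard comparison with the two genetic controls is therefore appropriate, with no extra group or adjustment.

**Procedure.**

1. We will select the working dose from a dose-response curve in empty-site larvae. We will avoid very high doses, at which otherwise neutral compounds can become attractive.
2. All three genotypes will be reared alike and tested at the same age in the same sessions. The pheromone side will be randomized, and scoring will be blind to genotype.
3. Preference will equal time on pheromone minus time on solvent, divided by total time. Larvae sharing a plate will be averaged, so each plate counts once.
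4. The empty-site mean, with its confidence interval, will be reported as normal attraction.
5. We will fit a one-way analysis of variance and estimate all pairwise differences with Tukey confidence intervals. Empty-site minus experimental will measure the reduction, and empty-site minus driver-only will check for an effect of the driver.

**Interpretation.** If the controls agree closely and both exceed the experimental group, we will conclude that expressing Kir2.1 in these neurons reduces attraction, supporting a role for their activity. Agreement will be judged from the size of the difference and the width of its interval. If driver-only larvae are as impaired as experimental larvae, we will not attribute the reduction to inhibition. Wide intervals will be reported as inconclusive, and all conclusions will be limited to the driver, pheromone and dose tested.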